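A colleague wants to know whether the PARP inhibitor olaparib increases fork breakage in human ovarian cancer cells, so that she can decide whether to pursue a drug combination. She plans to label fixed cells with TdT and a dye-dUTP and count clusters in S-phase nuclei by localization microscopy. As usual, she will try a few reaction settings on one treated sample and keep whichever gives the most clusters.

A TUNEL count can include background as well as breaks. Longer incubations and scarcer natural dNTPs reportedly raise it, without proof that the gain represents breakage, so her winning setting could obscure olaparib's effect.

She should try every setting on both camptothecin-treated and untreated cells, with no-TdT controls and matching thresholds. A usable first candidate is 50 µM dye-dUTP with 10 µM total dNTPs for 12 hours at 37 °C. She should select the largest treated-minus-untreated difference that has a low no-TdT count, then test olaparib against vehicle, co-staining Ku for double-strand breaks.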